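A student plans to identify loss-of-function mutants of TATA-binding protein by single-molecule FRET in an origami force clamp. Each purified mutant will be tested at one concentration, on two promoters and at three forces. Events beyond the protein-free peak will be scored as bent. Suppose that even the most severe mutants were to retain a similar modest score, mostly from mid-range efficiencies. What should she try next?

Her negative control differs from her samples in two respects: it has no reaction, and it has no encounter between the added material and the apparatus that holds the substrate. A signal from that encounter would set a floor under every score while leaving the control spotless.

Origami clamps with protein present can have such a floor, at E = 0.4–0.5, although its mechanism is unknown. If it supplied 10% of events, a mutant that bent 5% of the DNA would score about 15%. She might decide that the mutants all stall halfway, or waste weeks making harsher substitutions.

Her next experiment should dispense with the origami. She measures the same labelled promoters as linear duplexes, with no protein, wild type and mutants, under otherwise identical conditions. She also adds a clamp relaxed by cutting its spring. If the mid-range population appears on linear DNA, it needs study as a possible intermediate, dye effect or rapid exchange. If it vanishes there, but remains on origami whatever the force, promoter or protein, it should be treated as background. She then refits with unbent and bent Gaussians plus a middle one of fixed area, and ranks the mutants using only the first two.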